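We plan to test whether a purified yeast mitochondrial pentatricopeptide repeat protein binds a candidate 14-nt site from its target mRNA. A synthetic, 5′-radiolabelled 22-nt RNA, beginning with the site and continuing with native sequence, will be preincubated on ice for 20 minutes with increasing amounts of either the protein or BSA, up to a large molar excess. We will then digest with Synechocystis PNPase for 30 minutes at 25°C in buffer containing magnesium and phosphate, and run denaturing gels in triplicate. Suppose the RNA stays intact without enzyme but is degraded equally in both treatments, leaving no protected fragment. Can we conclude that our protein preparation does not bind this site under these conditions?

I need to work out whether a bound RNA would necessarily survive this digestion. PNPase works from the 3′ end, so it meets eight nucleotides of flanking sequence before the site. If the protein stopped it, the 5′ label would remain on a species of roughly 14 to 22 nucleotides, which a suitable denaturing gel would show. The tail might be too short for PNPase to engage a bound RNA, but that would leave protected full-length material, which is also absent. The intact no-enzyme sample argues against background degradation, and digestion with BSA shows that the enzyme works.

A large molar excess helps if only some of the protein is active, although occupancy depends on its concentration relative to the dissociation constant. Even granting full occupancy after the incubation on ice, though, I still need the complex to hold off the enzyme for 30 minutes at 25°C.

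That is a much stronger demand than binding. As an illustration, a complex with a 10 nM dissociation constant and an association rate of a million per molar per second lasts about 100 seconds. It would release its RNA many times during the digestion, and each release offers PNPase a chance to destroy it irreversibly. Excess protein competes by rebinding, but I have nothing showing that it wins. A processive nuclease might also dislodge the protein directly. Some pentatricopeptide repeat proteins are good exonuclease barriers, but I cannot assume that this one is. Triplicates would simply reproduce the same ambiguity.

So the risk of missing real binding is substantial, and I would conclude only that the preparation does not protect this RNA from PNPase under these conditions. To decide whether it binds, I would run a nuclease-free titration by native gel shift, incubating in the same buffer at 25°C, with a scrambled-site RNA as the specificity control.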